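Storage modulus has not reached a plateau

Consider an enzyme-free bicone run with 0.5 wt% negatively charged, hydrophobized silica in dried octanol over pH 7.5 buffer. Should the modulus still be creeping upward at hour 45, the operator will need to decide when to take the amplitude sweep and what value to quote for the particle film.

The usual response is to wait for adsorption to finish, but that risks measuring sediment. These particles settle even from dried octanol, and the rise outlasts two days.

Leave fresh dispersion over buffer in a vessel of the cell's material, filled to the same oil depth. Sample the supernatant and watch for clouding or deposit, taking the earliest change as the onset. Repeat the run with all sweeps completed before then. Check adsorption by pendant drop against silica-free oil. If it is confirmed, quote the early value for the film. Otherwise, quote it without attributing it to one.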